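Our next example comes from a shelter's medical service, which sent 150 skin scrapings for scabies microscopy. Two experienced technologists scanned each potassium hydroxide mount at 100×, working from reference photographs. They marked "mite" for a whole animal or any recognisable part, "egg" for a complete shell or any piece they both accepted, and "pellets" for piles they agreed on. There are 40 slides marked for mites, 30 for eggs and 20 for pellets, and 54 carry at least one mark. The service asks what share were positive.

A scraping often holds evidence of scabies without holding a single intact mite or egg. The blade slices through mites, and larvae leave broken shells behind when they hatch. Where readers accept only whole specimens and pellets, some of those slides get filed as negative, even after every field has been inspected. So when you meet a record with three categories, ask what was allowed into each.

Here you have been told. Any recognisable part earned a mark for a mite, and an agreed piece of shell earned a mark for an egg. Picture a slide bearing one leg and nothing else. It is already in the positive count, as is a slide with only an empty, V-shaped shell. The route by which such slides get lost is closed, and we can proceed in the normal way.

First, take the denominator, which is the 150 slides examined. Second, count each slide with any mark once, giving 54. Do not add 40, 30 and 20, because one slide can appear in several of those totals. Third, divide 54 by 150 to get 36%. Fourth, report that result along with the reading rules, so that anyone comparing laboratories can see what the marks meant.

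You have no reason to order a second pass through the slides, to raise the estimate, or to attach a warning about uncounted pieces. These marks cannot tell you how many positives depended on pieces alone, but the service did not ask that, and the total does not depend on knowing it.

Finish with the reminder that belongs on any scraping report. The sample may have missed the infestation, so a negative slide does not clear the patient. The answer to the question is that 36% of the scrapings were positive.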